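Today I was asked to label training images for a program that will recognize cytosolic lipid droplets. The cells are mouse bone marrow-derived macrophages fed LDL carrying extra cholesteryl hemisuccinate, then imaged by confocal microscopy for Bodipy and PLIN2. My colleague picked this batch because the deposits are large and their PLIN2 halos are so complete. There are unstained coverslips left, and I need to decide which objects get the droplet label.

Those halos cannot justify my labels. After hemisuccinate loading, PLIN2 can surround lipid in endolysosomes, so I might teach the program the wrong organelle. I will stain the leftovers for LAMP-2, PLIN2 and Bodipy together, then profile each haloed object in a single slice. LAMP-2 peaks flanking the lipid mean an endolysosome. Only PLIN2-positive objects without that ring get labeled as droplets, and ambiguous ones stay unassigned. This behavior comes from RAW264.7 cells, and reports conflict, so I must check it in ours, against acetylated LDL-loaded cells as a droplet control.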